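A combined measurement can conceal a large change in one of its parts. Under alternating current stimulation of the cerebellum, thalamic neurons often fire at two opposite points in each cycle. The standard timing score sets these against each other, so a tightly driven neuron looks indifferent.

Likewise, microbiologists measure biofilm by dissolving all the stain in a well. A heavy ring at the air surface can then swamp real growth on the bottom. One signal is cancelled and the other diluted, both by being merged.

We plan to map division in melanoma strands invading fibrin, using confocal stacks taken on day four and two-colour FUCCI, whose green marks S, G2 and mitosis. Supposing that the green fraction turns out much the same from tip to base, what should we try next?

Notice that one colour reports several states. If those states lean different ways, adding them levels the result. S and G2 could oppose each other like the two firing peaks, while plentiful S cells could drown out mitoses as the ring does the bottom film. We might wrongly declare division uniform.

In some invading strands, DNA is copied at the rear and G2 cells then work forward, so leaders can divide most despite the weakest labelling with the DNA precursor EdU. Reports conflict, and for melanoma in fibrin this is only a suspicion. So go beyond EdU alone. Add phospho-histone H3 for mitosis, identify G2 by cytoplasmic cyclin B1 without that mark, and plot G2/S by rank. Then vary the EdU pulse from 15 to 120 minutes, fixing immediately. If cells drift, the older, EdU-negative G2 cells should lie ahead of the younger, labelled ones.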